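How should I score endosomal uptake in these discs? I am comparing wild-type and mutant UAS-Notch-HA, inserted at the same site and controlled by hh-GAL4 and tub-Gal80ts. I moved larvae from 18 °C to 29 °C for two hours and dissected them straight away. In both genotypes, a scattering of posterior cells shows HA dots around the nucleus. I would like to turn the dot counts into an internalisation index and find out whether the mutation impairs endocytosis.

Images like yours arise when a few cells have just begun making the protein. Two hours of release from Gal80ts can already label isolated cells, probably because cells escape repression at different times, though that explanation is untested. Notch this young sits in perinuclear endoplasmic reticulum (ER) puncta. They resemble endosomes, but counting them would say nothing about uptake.

You do have a good start for a single-cell pulse-chase. Repeat the two-hour shift, fix one batch, and return the rest to 18 °C. Stain the first batch for Calnexin to confirm the ER location. Then look for Golgi signal with Golgin84 after about one hour, apical membrane signal after two, and endosomal signal after four. Treat those times as rough guides.

Take stacks through the whole height of each isolated cell, using the anterior compartment for background. Once you know that both constructs reach the surface, score HA overlap with Rab5 and Rab7 at four hours. This can expose a gross uptake defect, but similar scores will not exclude a modest slowing.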